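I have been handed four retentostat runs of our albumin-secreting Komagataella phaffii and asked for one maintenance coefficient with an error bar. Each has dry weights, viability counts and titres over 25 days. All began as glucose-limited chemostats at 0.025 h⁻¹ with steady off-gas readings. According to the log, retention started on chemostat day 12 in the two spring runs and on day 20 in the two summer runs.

The summer cultures spent eight more days in the chemostat. At 0.6 volume changes a day, they had 12 against spring's 7.2, so I cannot assume that I have four replicates.

It is only about seven extra generations, and the off-gas was flat, but neither fact tells me how the cells would cope once glucose became scarcer. In this yeast, a delay of around a week can leave maintenance nearly twice as high, with poorer viability and biomass yield. A pooled mean might describe neither pair.

I will fit each biomass curve with qS = μ/YXS + mS + qP/YPS, which divides glucose uptake among growth, maintenance and albumin using the maximum yields. Rates must be per viable biomass, with death included, because dead cells stay behind the filter.

I will report the pairs separately and lead with spring. I expect higher maintenance in summer, but the evidence is too thin for a correction factor, and season is confounded with duration. Side-by-side replicates at both durations would test it. Future runs will all switch at about seven volume changes.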